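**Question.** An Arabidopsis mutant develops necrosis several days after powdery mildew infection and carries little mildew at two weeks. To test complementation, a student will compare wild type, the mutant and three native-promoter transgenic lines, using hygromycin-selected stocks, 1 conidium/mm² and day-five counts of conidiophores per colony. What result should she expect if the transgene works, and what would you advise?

**Model answer.** The trait emerges slowly, but is measured once and early. Until enough time passes, a delayed effect and no effect give the same reading. Thus laboratory E. coli mutants resistant to sulfonamides can seem absent from two-day drug plates, because their colonies need up to a week.

Here the mutant's tissue will probably still be alive and feeding the fungus on day five. All five genotypes may look equally susceptible whether or not the transgene works, so wild-type counts in the transgenics would not demonstrate rescue.

Resistance accompanying late necrosis probably depends on inoculum density as well as time. She should apply about 100 conidia/mm² and count conidiophores per mm² on day seven, on ten plants per genotype, keeping the sparse series for comparison. The mutant should then score low, and complemented lines near wild type.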